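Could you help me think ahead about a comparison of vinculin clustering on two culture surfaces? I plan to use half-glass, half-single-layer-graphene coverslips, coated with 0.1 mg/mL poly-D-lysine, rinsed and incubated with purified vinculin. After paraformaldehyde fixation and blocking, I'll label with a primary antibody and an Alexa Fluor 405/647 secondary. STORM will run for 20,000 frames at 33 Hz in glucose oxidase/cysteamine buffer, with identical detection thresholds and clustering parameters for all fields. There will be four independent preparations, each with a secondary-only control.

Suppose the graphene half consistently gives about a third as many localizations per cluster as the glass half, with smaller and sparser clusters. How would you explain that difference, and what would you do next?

The important comparison is between the dye's height and graphene's quenching range. Polylysine, vinculin and two antibodies place the dye roughly 5 to 20 nm above the surface. Energy transfer to graphene scales with the inverse fourth power of distance and halves emission at roughly 18 nm. Estimated brightness relative to glass is therefore about 10% at 10 nm, 30% at 15 nm and 60% at 20 nm.

Those losses are easily enough to push two thirds of blinks below a fixed threshold, and shortened excited-state lifetimes may also alter switching. Clusters then lose points, shrink or fail the clustering cutoff altogether. Secondary-only controls cannot reveal missing signal. Vinculin could also adsorb differently on graphene, but the shared coating probably narrows that difference, and none is needed to explain the pattern.

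The likeliest explanation is quenching, so the result would not demonstrate reduced clustering. Next, compare photons per localization on both halves, and test whether artificially dimming the glass movies reproduces the graphene pattern. Then measure the protein without fluorescence, using atomic force microscopy or immunogold electron microscopy. A roughly 50 nm silica spacer should restore brightness, but it also replaces the surface being studied.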